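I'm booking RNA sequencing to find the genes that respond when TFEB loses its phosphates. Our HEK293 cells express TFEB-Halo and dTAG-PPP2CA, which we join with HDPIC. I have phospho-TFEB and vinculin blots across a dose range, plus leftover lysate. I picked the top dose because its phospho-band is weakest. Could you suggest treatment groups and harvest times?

Hold the booking until you have probed that lysate for total TFEB. HDPIC is a chloroalkane that can deplete TFEB-Halo without detectable dephosphorylation, so your chosen dose might give you the transcriptome of TFEB loss.

Divide the entire TFEB smear by vinculin for abundance, and the phospho-band by total TFEB for phosphorylation. Then repeat the titration with equal expression of active phosphatase, inactive H118Q, and dTAG alone. Proceed only if a lower ratio or faster migration depends on both compound and catalysis.

If TFEB just dims in every line, rebuild it with bromoTAG. The non-covalent bridge BDPIC lets the same dTAG-PPP2CA dephosphorylate TFEB rapidly. Begin with 100 nM for two hours, apply the same controls, and verify bridging by co-immunoprecipitation and ligand competition.

For sequencing, compare vehicle and the validated compound in active and inactive lines, preferably at endogenous expression. Choose the harvest time from a qPCR time course. Allow for small effects, since TFEB can enter the nucleus strongly while its target genes barely respond.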